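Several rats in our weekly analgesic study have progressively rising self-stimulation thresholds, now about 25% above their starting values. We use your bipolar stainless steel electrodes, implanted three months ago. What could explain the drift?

My best bet is a gradual change at the electrode, which is common by three months. I'm not the supplier, so check specifications with the manufacturer. These are the causes I'd consider, in order:

1. Scarring or slight movement has changed which fibres are stimulated. Thresholds rise while maximal rates hold. Check for a loose headcap, and if it is secure, raise the current in 10% steps and establish a new baseline between dose series.
2. A worn lead, commutator or corroded contact is reducing the current. Suspect this if affected rats share a chamber, and clean or replace the part. Confirm that pulses are charge balanced, since stainless steel can otherwise corrode.
3. Treatment effects are accumulating, through withdrawal or lingering pain from any noxious stimulus you use. Pause treatments for one or two weeks while continuing baselines. Recovery suggests you need longer washouts.
4. The rats are unwell. Weight loss, discharge around the cap or falling maximal rates warrant a veterinary check.

Start by examining the rats and measuring delivered current on an oscilloscope across a 1 kilohm series resistor, then try a known good chamber before pausing treatments.

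Meanwhile, express results against each day's baseline and check that drift doesn't track treatment order. Retire rats that won't restabilise and verify their placements histologically.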